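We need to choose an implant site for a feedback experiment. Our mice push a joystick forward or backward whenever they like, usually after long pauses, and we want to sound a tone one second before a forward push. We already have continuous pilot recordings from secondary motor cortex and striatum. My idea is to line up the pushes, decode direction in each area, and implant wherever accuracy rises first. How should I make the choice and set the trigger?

Choose the site by replaying the recordings as your device would meet them. Push-aligned decoding can favor whichever area changes more slowly, since its state at the push remains visible further back. It also omits all the times that state produced no push, which would become your false alarms.

Step through every pause at fixed intervals, using only preceding activity. Label each window forward, backward or nothing within horizons around one second. On held-out blocks, keeping the natural excess of empty windows, measure how much each area reduces log loss relative to a model without neural input. Score direction and timing separately, because your trigger needs both. Tune the threshold on training blocks, then count false alarms, misses and warning times in held-out replay.

Before interpreting an earlier aligned onset, cluster each area's activity and compare relaxation times, τ = −Δt/ln|λ|, where λ is the second-largest-magnitude eigenvalue of the transition matrix at step Δt. Simulate those dynamics with randomly gated pushes from direction-associated states to see whether persistence alone reproduces the difference.

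This advice rests on simple models, so confirm performance in a fresh session before implanting.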